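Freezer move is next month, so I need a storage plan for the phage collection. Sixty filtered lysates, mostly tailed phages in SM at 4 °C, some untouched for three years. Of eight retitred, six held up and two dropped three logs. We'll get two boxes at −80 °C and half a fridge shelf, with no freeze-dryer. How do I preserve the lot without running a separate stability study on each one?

Keep every phage both at 4 °C and frozen in glycerol at −80 °C. Most tailed phages tolerate both, and holding two formats covers most exceptions without individual studies.

1. Spot-titre all sixty now, using one dilution series each. Two failures in eight suggests that a dozen or more could need attention. Check that each host still grows from its frozen stock.

2. Repropagate the two that crashed and anything below about 10^8 PFU/ml, aiming for 10^9 or better. Use one round of plate lysis to limit genetic drift, handle one phage at a time, and keep the originals.

3. Mix seven volumes of lysate with three of sterile 50% glycerol in SM, giving 15%, and freeze two 0.5 ml cryovials per phage. Two 81-place boxes will hold those 120 vials with 42 spaces for hosts and extras. Put one complete set in each box, in separate freezers if possible.

4. Keep 2 to 5 ml of each as a working stock in the fridge, dark and tightly capped, without chloroform. Sixty tubes will fit easily.

5. Freeze a small extra aliquot of each, in batches as space allows, and spot-titre it after a few days beside the fridge stock. Much of the damage comes from freezing and thawing, so this single check catches most poor survivors.

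6. For any that lose more than a log, and for your two unstable phages, also freeze infected cells. Infect a log-phase host at about three phage per cell, allow five to ten minutes for adsorption, add glycerol to 15% and freeze before lysis. Confirm recovery by plating with fresh host.

Move the frozen boxes on dry ice and the fridge stocks with cool packs, and discard nothing until you have checked recovery afterwards. Then retitre the unstable phages every six months and a rotating ten of the others yearly. Scrape frozen stocks instead of thawing them, and send anything irreplaceable to a collaborator or culture collection.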